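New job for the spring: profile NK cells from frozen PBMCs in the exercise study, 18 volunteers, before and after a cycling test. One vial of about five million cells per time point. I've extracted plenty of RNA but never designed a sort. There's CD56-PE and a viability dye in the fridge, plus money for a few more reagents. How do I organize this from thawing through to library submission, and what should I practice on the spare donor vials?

I'd sort live CD3-negative, CD56-positive cells for low-input bulk RNA-seq. Buy CD3, CD14 and CD19 in one exclusion color, plus CD16 and Fc block, choosing colors that suit your viability dye. Exercise preferentially mobilizes CD56-dim cells, so total NK profiles will partly reflect changed proportions. I'd therefore collect CD56-dim CD16-positive cells and record subset frequencies. Collect total NK instead if you want the overall circulating response, or use single-cell sequencing if resolving subsets justifies the cost.

Process three or four volunteers per day, keeping pairs together and randomizing order. Thaw quickly at 37°C, dilute into warm medium with 10% serum and DNase, and spin at 300 g for ten minutes. Skip overnight resting, which changes expression. Stain for viability in PBS, then with antibodies for 20 to 30 minutes on ice.

Expect roughly 100,000 to 400,000 NK cells per vial before sorting losses. Sort a fixed number, say 20,000, into cold buffer, pellet, lyse in RLT Plus and freeze. Extract in paired batches, check on a Pico chip, and submit all 36 together for about 25 million reads each. Include volunteer in the analysis model.

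Use the spares to titrate antibodies, set compensation and fluorescence-minus-one controls, and rehearse twice through to RNA. Open study vials once you get over 80% viability, 95% purity and RNA that meets your facility's requirements.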